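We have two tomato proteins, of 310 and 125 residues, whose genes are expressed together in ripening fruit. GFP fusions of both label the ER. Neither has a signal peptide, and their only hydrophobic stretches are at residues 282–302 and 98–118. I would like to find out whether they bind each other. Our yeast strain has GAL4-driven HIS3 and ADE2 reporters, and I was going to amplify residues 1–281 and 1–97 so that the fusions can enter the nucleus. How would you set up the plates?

Before pouring plates, add the complete proteins and treat them as the main experiment. Both look tail-anchored, and such proteins can activate GAL4 reporters selectively with their anchors in place. The anchor region may supply the binding surface or align the partners, so your two fragments could give blank plates for a real pair.

1. Check with a topology predictor that both bodies face the cytosol. Amplify residues 1–310 and 1–125 through their native stop codons.
2. Put the GAL4 DNA-binding domain and, separately, the activation domain on the N-terminus of each, giving four plasmids.
3. Make four matching plasmids ending at residues 281 and 97, using one extra reverse primer per gene.
4. Pair intact with intact, each truncated protein with its intact partner, and truncated with truncated. Swap bait and prey, for eight combinations in all. Score growth without histidine and, more stringently, without adenine.
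5. Run empty vectors, an unrelated tail-anchored ER protein and, ideally, a close relative of one partner. A soluble control cannot expose helices that stick together indiscriminately.
6. Check expression of the fusions by immunoblot.

Growth confined to anchored pairs, with clean controls and expressed deletions, means the signal needs the anchor region. It does not prove that the helices touch, since deletion also relocates the protein. Growth of the doubly truncated pair means the cytosolic domains suffice. Growth with the unrelated control suggests stickiness. If nothing grows, binding is still possible, so try split-ubiquitin or an assay in plant cells.

Confirm a positive by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags and comparing anchored with anchorless protein. How anchored fusions reach the reporters is unknown, and the support comes mainly from one plant transcription factor family, which is why you should build both sets.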